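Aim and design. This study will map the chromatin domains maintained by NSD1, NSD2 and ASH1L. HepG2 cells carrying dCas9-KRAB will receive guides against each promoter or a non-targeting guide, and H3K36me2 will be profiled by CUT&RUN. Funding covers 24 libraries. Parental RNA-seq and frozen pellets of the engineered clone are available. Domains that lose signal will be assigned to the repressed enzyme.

Libraries will be allocated only to targets detectable in this clone. HepG2 carries almost no NSD1 mRNA, roughly 1% of TBP or below, so domains assigned to it would probably reflect off-target repression or noise. We will compare each target with TBP in parental RNA-seq, then assay the pellets by RT-qPCR and immunoblot against an expressing line, with no-RT controls. Published phenotypes will not qualify a target. NSD1 will stay if its guides remove a correctly sized band. If it is undetectable, its libraries will fund additional guides against confirmed targets.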